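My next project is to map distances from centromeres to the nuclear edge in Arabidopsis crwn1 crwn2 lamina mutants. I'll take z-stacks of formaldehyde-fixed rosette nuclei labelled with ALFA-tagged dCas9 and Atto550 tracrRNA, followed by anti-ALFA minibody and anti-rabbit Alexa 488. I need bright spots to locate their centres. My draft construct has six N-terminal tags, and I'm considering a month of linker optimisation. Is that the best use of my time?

Spend the month adding tags. GGGGS linkers bring no measurable benefit to six N-terminal tags, whereas antibody signal per unit of tracrRNA signal scales almost linearly from three tags up to twelve.

Build a protein with six at each terminus. Reaching twelve supplies most of the improvement, and dividing them between the ends adds about 15%, probably by easing crowding. Include ordinary GGGGS linkers, because a linker-free 6+6 is an unknown quantity. I wouldn't go to 12+12: its centromeres seem fainter against more background, though that is a visual impression with no confirmed cause.

Make 3+3 as your benchmark, verify both proteins on a gel, and use equal molar doses with a guide-free slide alongside. Give the minibody (1:500) and then the secondary (1:100) an hour each at 37°C. Keep exposures matched and log green, red and background individually, since lost red can mimic improvement.

Should red loss drive the ratio, purify again or fall back on 3+3. With roughly twofold green and unchanged red and background, map your distances using 6+6.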